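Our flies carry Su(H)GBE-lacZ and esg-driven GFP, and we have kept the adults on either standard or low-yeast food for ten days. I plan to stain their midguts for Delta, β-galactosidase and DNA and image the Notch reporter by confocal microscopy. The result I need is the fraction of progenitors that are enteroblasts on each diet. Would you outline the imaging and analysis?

Reporter choice becomes a problem when you need to measure the low baseline Notch activity of stem cells. Su(H)GBE-lacZ misses that activity, so such work calls for E(spl)mβ-lacZ with a Notch RNAi control. Your endpoint is an enteroblast count, however, and a reporter that labels enteroblasts while leaving stem cells at background suits it well. Go ahead with your flies.

1. Dissect animals matched for age, sex and reporter copy number. Fix and stain both diet groups together, including a few reporter-free guts to show staining background.
2. Choose one midgut region in advance, since cell composition varies along the gut. Collect stacks through the epithelium with identical settings, making sure that enteroblasts are clear without being saturated.
3. Code the files so that you score them without knowing the diet. Identify progenitors as small GFP-positive cells, and use the DNA channel to separate touching cells in three dimensions. Exclude large polyploid enterocytes that retain some GFP.
4. Set one β-galactosidase threshold that separates clearly labelled cells from background, and apply it to both diets. Count progenitors above it as enteroblasts, checking that they are generally Delta-negative. Record ambiguous cells separately under a consistent rule.
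5. For each gut, divide the enteroblast count by the total progenitor count. Keep the raw counts as well, because the fraction can change through either population.
6. Compare diets with the gut as the unit of analysis, drawing flies from several independent vials and allowing for vial effects. Show every gut's value and a confidence interval for the difference.
7. Repeat the calculation with slightly higher and lower thresholds to see whether the conclusion holds.

Report the outcome as the proportion of progenitors that are reporter-positive enteroblasts. Unlabelled stem cells are expected here, and they make the two populations easier to count.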